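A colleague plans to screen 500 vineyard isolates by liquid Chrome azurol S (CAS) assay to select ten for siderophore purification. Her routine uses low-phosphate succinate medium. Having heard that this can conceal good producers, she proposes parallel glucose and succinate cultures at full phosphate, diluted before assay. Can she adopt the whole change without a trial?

She can adopt the two carbon sources immediately, and they matter most. Substrate dependence holds across several genera, can reach fivefold, and favors different sources in different strains. Either substrate alone could send the wrong isolates to purification. She should use 20 mM glucose and 30 mM succinate separately, add 5 mM benzoate cultures where feasible, and sample on days 3, 5 and 9.

Full phosphate is the right starting point, but a screen this large calls for a short check. The loss at low phosphate, up to two-thirds, applies to Rhodococcus erythropolis B7g, and assay dilution and run differences could account for some of it. Dilution can also make weak producers undetectable.

She should grow a few isolates side by side, in duplicate on both substrates, at about 70 and 7 mM phosphate, recording biomass, pH and titer. All supernatants and blanks should be diluted fivefold in water, with desferrioxamine B standards in equally diluted medium. Full phosphate stays if it yields more, and otherwise she uses low phosphate.

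With that level settled, she should screen the collection and purify from the ten isolates with the highest titers on any substrate.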